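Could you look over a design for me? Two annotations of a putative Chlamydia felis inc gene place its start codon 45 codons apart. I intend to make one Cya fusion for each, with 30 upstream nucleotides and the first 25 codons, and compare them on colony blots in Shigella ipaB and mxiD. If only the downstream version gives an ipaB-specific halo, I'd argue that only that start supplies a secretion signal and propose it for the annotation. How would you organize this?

Comparing halos is the usual approach, but your argument needs the upstream version to be negative, and a blank colony cannot show that. Most amino-terminal Inc fusions without halos are secreted in liquid, so you could reject a start that supplies a perfectly good signal.

Run the colonies as intended and accept any ipaB-only halo. Then grow whichever version lacks one in broth, in both strains. Harvest in exponential phase, concentrate the supernatant 25-fold relative to the pellet, and blot both for Cya. Reprobe to see that cAMP receptor protein stays inside the cells and that ipaB releases IpaD.

Your two starts may be translated at quite different levels, so compare each supernatant with its own pellet. A clear share released only by ipaB is positive, while a trace from a very highly expressed fusion is negative. Repeat if expression or a control fails, or if mxiD releases the fusion.

If both versions are secreted, choose the start on other evidence, such as transcript mapping. Cite secretion in favor of the downstream start only if the upstream fusion is expressed and still shows no signal in liquid.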